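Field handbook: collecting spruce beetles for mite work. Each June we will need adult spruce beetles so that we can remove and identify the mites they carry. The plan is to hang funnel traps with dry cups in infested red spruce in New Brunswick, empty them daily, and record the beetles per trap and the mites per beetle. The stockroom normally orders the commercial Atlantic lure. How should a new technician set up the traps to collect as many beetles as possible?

A thin catch on the Atlantic lure could easily be written up as a poor collecting site. In infested New Brunswick stands, however, that lure (frontalin, seudenol and terpenes) forfeits roughly three-quarters or more of the spruce beetles you could collect. The choice of bait matters most in this procedure.

1. Give each trap racemic MCOL and racemic seudenol, each releasing 2 to 4 mg per day at 25°C. With terpenes, this pair brings in several times as many beetles. It may resemble the eastern beetles' own pheromone, or it may be a stronger attractant anywhere. The reason is unsettled.
2. Add spruce terpenes releasing 120 to 130 mg per day at 25°C, and omit frontalin, because this is the recipe known to work. Do not substitute the Rocky Mountain lure, which also catches far fewer.
3. Identify every beetle before removing its mites. Eastern larch beetle can be about a quarter of the *Dendroctonus* catch, and its mites would be assigned to the wrong host.
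4. Allow extra trapping if you need females, since they make up only about a quarter of the spruce beetles.
5. Check whether anyone else depends on these traps. The blend takes under a fifth as many of the predator *Thanasimus dubius*, so predator sampling needs a frontalin lure. Comparisons with old Atlantic lure counts need that lure until the two are calibrated side by side.
6. Test before switching outside New Brunswick, where the advantage is not established. During flight, compare your commercial lure, the pair, and the pair plus frontalin (1.5 mg per day at 20°C), all with identical terpenes. Use about ten randomized blocks with traps at least 15 m apart, and count beetles and predators. Adopt only a consistent winner. If both candidates win, include frontalin only if extra beetles justify any extra predators.

For our New Brunswick mite collections, order MCOL, seudenol and spruce terpenes.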